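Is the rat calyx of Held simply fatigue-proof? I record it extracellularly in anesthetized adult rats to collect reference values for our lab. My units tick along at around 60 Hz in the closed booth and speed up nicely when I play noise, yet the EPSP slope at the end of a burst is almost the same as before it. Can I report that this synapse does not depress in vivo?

That report could label an already depressed synapse as resistant. Firing at 60 Hz has probably lowered your baseline, leaving little for the noise to remove. Seek out units below about 20 Hz and analyze them separately. For every unit, divide the mean maximum EPSP slope over the burst's last 50 ms by the pre-sound value, and plot it against spontaneous rate. Depression that emerges in slower units would support this explanation. The cutoff is borrowed from sparse mouse data, so pilot it in your rats, and try another strain if slow units are scarce.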